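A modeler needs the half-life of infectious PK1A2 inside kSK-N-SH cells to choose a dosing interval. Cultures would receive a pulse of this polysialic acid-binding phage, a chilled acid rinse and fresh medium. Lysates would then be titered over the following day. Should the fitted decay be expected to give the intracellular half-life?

Each lysate contains internal phage, I, and surface phage, S, so its titer is L = I + S. Acid leaves PK1A2 attached, so expect the fit to blend both populations' fates.

To isolate I, first shrink S. Two medium washes, three five-minute incubations at 37 °C in medium with 1 mg/mL polysialic acid, and five PBS washes together remove all visible surface phage. Matched, unlysed cells then give a titer, U, that estimates what remains outside, so I = L − U. Apply the whole sequence after the pulse, and fit L − U against time.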